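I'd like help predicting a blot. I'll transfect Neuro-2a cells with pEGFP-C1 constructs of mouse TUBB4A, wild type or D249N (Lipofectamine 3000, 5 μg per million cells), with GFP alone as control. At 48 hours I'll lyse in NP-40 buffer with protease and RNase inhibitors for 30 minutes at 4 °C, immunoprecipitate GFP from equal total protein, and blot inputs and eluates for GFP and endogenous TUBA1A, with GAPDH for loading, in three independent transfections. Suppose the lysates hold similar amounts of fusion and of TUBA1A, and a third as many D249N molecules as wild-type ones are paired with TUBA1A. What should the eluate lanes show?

Let's follow what reaches the beads. We capture a fusion of about 77 kDa, made of 27 kDa GFP and 50 kDa β-tubulin, and it brings one TUBA1A along whenever the two are paired. Lower mutant expression or depleted TUBA1A could imitate weak binding, but we would need roughly a threefold difference, and our lysates are matched for both.

Could anything run out? Tubulin is roughly a few percent of cell protein, and our fusion could well exceed the bead capacity. But the beads recognise the same GFP on paired and unpaired molecules, so even saturated beads sample each pool proportionally and preserve the ratio.

Could the pairs fall apart? Cold lysis disassembles microtubules within minutes, well inside our 30, but it releases αβ dimers, which are tightly associated and ordinarily survive cold NP-40 and washing. That helps us, since we recover direct partners without lengths of polymer. The mutant dimers would have to be lost much faster than wild type during washing to shift the ratio, and nothing here suggests that.

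So we expect similar GFP bands near 77 kDa in the wild-type and D249N eluates, with TUBA1A near 50 kDa clear in wild type and about a third as strong in D249N, relative to captured fusion. The control should show GFP at about 27 kDa and essentially no TUBA1A. GAPDH should be even across inputs and absent from eluates. If we capture with conventional IgG, light-chain-specific detection will keep its heavy chain from obscuring TUBA1A.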